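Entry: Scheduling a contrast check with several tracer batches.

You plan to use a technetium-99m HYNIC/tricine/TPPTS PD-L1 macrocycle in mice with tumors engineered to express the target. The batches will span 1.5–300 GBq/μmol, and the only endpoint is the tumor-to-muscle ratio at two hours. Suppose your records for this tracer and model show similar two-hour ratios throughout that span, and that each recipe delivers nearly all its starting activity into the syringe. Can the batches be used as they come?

Batches differ in molar activity because different amounts of radioactivity are combined with different amounts of peptide, nearly all of which remains unlabeled. That carrier is injected along with the tracer. A contrast value then comes from dividing the activity per gram of tumor by the activity per gram of muscle in the same animal.

Carrier needs attention when the endpoint is absolute tumor uptake. For this tracer, uptake is highest around 100–300 GBq/μmol and falls by about half at 1.5–15 GBq/μmol, where excess peptide competes for tumor binding. Taking the carrier out by HPLC also roughly halves it. Peptide mass matters for supply as well, because ordinary glass can hold back most of a 5 μg preparation without any sign on the chromatogram.

Here, however, you need only the two-hour ratio, and that ratio is similar across your whole span. Your recipes also deliver their activity. Adjusting the carrier or changing the glass would solve no problem, so follow the routine procedure.

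1. Prepare each batch by its usual recipe, and confirm radiochemical purity.

2. Record its molar activity in GBq/μmol as MBq divided by nmol of peptide, where nmol = 1000 × μg / molecular weight in daltons.

3. Assay each syringe before and after injection, and note the times.

4. At two hours, collect, weigh and count the tumor and a muscle sample.

5. Subtract background, correct the counts to a common time, and divide tumor counts per gram by muscle counts per gram for each mouse.

6. Report the result as two-hour contrast, with the batch's molar activity beside it. Similar ratios do not imply equal absolute uptake.

Use the batches as they come, without tuning their molar activity or adding a purification step.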